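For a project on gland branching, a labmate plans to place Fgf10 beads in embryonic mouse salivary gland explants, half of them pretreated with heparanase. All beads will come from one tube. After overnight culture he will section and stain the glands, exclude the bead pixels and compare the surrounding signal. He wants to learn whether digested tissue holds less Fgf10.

The plan needs evidence that the beads are still equivalent by morning. Each holds a finite supply, and treating the surrounding tissue can change how quickly that runs down. This happens with Fgf8 in embryonic mouse forebrain: heparanase pretreatment costs the bead about half its signal by four hours, with no such fall in controls. Whether it carries over to Fgf10 in glands overnight needs checking in his own cultures.

He should measure a thin strip at the outer rim of every bead before excluding it, and subtract background. Sections must share one staining run and one exposure below saturation. If the groups are further apart than the spread between glands, the sources are unequal.

Because he is stripping heparan sulphate, he should also schedule several early fixations now, with separate glands and both groups in parallel. In forebrain, the treated profile switches from above control to below it while beads still match.

I would approve a revised plan that reports any depleted time as unable to separate source from tissue, and draws tissue conclusions from matched times only.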